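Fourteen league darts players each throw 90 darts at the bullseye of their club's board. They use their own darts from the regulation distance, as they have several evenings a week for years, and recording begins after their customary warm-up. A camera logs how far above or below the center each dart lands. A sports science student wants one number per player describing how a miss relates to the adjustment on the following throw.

**Question 1. Should any throws be set aside before the analysis?**

No. Setting aside early trials matters when people begin a session still learning how their movement translates into an outcome, as with an unfamiliar cursor gain. They then produce a run of large errors in one direction, which dominates the regression and lowers the estimated rate. These players have used the same equipment and distance for years and have already warmed up. There is no new mapping to acquire, so all 90 throws are suitable. Discarding some would only cost precision.

**Question 2. How is each player's number calculated?**

First, list the vertical errors in order, with high throws positive and low throws negative. Plot them as a routine check for recording faults or drift.

Second, form the 89 consecutive pairs, and calculate the change in error, e[t+1] − e[t], for each pair.

Third, fit this regression, using bisquare weights so that an occasional slipped dart has little influence:

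e[t+1] − e[t] = b0 + b1·e[t]

Keep the intercept, since a player may habitually throw slightly high or low.

Finally, report −b1 as the adaptation rate, with its 95% confidence interval, and state that the complete series was used.

**Question 3. Would a rate near one mean that a player fully corrects every miss?**

It would not establish that. The rate is approximately one minus the correlation between successive errors. Independent scatter therefore gives a value near one even if the player never adjusts, because an extreme throw is usually followed by a more ordinary one. Shuffle that player's errors many times, recalculate the rate each time, and compare the observed value with the resulting distribution. Treat the rate as an index. Estimating the actual fraction corrected would require an explicit noise model, which these throws may constrain poorly.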